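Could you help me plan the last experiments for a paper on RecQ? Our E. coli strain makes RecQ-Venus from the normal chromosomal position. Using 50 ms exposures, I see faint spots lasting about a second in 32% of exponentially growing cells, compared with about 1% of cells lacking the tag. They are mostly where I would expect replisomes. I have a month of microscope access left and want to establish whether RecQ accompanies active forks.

Spend that month first on a strain with Venus replacing the recQ coding sequence, under identical expression signals. Venus alone can form lingering, fork-like spots in nearly a third of cells, which your tag-free comparison would miss. Other setups behave differently, so image it beside your fusion on several days. Add non-growing cells in salts, plus tagged DnaX and HolA as known copy-number standards. Claim fork association only if growing RecQ-Venus cells beat both Venus alone and the non-growing cells. If they merely match Venus, report binding as undetected at the limit your standards establish.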